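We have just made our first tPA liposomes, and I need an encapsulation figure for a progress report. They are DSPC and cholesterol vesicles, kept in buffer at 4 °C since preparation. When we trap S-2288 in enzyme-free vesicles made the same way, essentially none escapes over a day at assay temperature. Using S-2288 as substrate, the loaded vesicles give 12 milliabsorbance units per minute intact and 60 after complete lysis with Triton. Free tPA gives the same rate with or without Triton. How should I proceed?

Use the ordinary lysis calculation. The enclosed share of active tPA is 100 × (1 − 12/60), or 80%.

The case to watch for is a membrane that lets substrate reach the enzyme within, as can happen in echogenic liposomes reconstituted after freeze-drying. There the intact rate includes enclosed tPA, and the better measure is the activity that outlasts excess PAI-1. Your vesicles have never been dried, and their bilayer holds back this very substrate for far longer than an assay takes. You can assign the intact rate to external enzyme without an inhibitor step. You have also ruled out a detergent effect on tPA itself.

To finish, run paired intact and lysed aliquots in triplicate, using an isotonic diluent. Subtract the appropriate blanks, take initial slopes, and confirm that a twofold dilution halves them. Apply the formula to each pair and report the average with its variability.

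If you later lyophilize the product, test substrate retention again before reusing this calculation. Findings on dried formulations are mixed, so your own preparation would have to settle the question.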